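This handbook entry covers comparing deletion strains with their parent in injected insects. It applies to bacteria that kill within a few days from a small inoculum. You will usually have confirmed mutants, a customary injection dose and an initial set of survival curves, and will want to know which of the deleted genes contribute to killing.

A few dozen cells can overwhelm an insect so thoroughly that mildly impaired mutants look normal.

1. Dilute the parent threefold at a time until mortality is about 90–95%, because the threshold differs between systems.
2. Test every strain there and threefold higher, since small defects may appear only when some hosts survive.
3. Plate the inocula, because underdosing mimics attenuation.
4. Wait for late deaths, then compare with the concurrent parent by log-rank test at each dose.
5. Call no gene dispensable from fully lethal doses alone. Detecting a severely attenuated control does not demonstrate sensitivity to mild defects.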